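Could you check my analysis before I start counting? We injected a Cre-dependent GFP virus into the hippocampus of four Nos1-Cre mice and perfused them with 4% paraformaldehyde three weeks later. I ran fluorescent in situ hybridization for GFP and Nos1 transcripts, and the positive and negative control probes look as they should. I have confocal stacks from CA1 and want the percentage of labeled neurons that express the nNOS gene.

Go ahead with an ordinary count. Fixation in 4% paraformaldehyde causes trouble when nNOS protein is detected with an antibody, probably because epitopes become masked, and that calls for brief 1% fixation. Your probes detect RNA, so nNOS epitopes play no part, and your controls support the preparation you used.

Set a positivity threshold from the negative control probe and apply it throughout. For each mouse, divide the cells containing both transcripts by all GFP-positive cells and multiply by 100. Report the four values as transcript overlap.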